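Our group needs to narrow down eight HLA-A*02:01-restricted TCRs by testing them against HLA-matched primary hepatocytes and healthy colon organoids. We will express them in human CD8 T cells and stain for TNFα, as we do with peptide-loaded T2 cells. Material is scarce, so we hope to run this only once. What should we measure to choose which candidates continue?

These stains record one output of recognition, and a responding cell may show another more clearly. Certain self-reactive mouse TCRs in one human CD8-enriched line give distinct CD107a but marginal TNFα on cultured splenocytes, despite giving TNFα on peptide-loaded T2 cells. Your receptors and tissues could differ, so read both. Put anti-CD107a into the existing cocultures, and include medium-only wells and an irrelevant TCR on each target. Count clearly raised CD107a as self-reactivity even without TNFα, and continue only with candidates negative for both.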